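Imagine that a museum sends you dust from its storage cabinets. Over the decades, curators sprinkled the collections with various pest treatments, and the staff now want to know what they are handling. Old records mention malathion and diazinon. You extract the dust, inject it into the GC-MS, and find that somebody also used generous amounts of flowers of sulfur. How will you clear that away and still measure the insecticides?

A recovery figure belongs to the form of reagent that produced it. Fine copper powder removes sulfur but can ruin these insecticides, so you might reach for tetrabutylammonium sulfite. Yet coarse copper, properly prepared, should leave you over four-fifths of both in solvent. It is also easier than sulfite and at least as gentle overall.

So buy pure granules, 10–40 mesh. Brighten them with concentrated hydrochloric acid. Give them nine rinses: three of ultrapure water, three of methanol, then three of dichloromethane. Feed in half-teaspoons until the latest stops darkening, refrigerate overnight, and add more if darkening returns. Do all of it, because we only suspect that surface area explains the difference.

Then test yourself with a treated blank and triplicate spikes. Add internal standard last, normalize to it, divide treated by untreated, and multiply by a hundred. If you are far below eighty, check size, acid and dose.

Our knowledge here is slim and doesn't extend to dust. Spike a real extract, subtract its original residues, and check that sulfur's ions, 64 and 256, disappear.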